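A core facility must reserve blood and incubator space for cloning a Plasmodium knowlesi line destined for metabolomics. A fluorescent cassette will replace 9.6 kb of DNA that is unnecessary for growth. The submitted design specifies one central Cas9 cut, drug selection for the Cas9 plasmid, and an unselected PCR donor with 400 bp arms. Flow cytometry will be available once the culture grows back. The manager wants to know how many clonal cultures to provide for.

The number follows from which parasites survive.

Let r be the fraction of plasmid recipients that repair from the donor, and e the fraction that escape cutting. Plasmodium lacks canonical end joining, so assume that the rest die. With equal growth, the edited fraction is p = r/(r + e).

Moving the arms away lowers r, but also shrinks the denominator. When e is small, p falls much more slowly than r. Scaling the screen to the repair rate would therefore exaggerate the work.

Longer arms offset much of the remaining decline. With nearly 5 kb on each side, p is roughly 0.15 for 400 bp arms and roughly 0.5 for 800 bp arms.

All n clones are unedited with probability (1 − p)^n. Holding this to 5% gives n ≥ ln(0.05)/ln(1 − p), or about twenty clones versus five.

The facility should thus request 800 bp arms, retain the single guide, and reserve 8-12 cultures to include spares. The model is only a likely explanation and the inputs are provisional, so recalculate from cytometry after two to three weeks of recovery.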